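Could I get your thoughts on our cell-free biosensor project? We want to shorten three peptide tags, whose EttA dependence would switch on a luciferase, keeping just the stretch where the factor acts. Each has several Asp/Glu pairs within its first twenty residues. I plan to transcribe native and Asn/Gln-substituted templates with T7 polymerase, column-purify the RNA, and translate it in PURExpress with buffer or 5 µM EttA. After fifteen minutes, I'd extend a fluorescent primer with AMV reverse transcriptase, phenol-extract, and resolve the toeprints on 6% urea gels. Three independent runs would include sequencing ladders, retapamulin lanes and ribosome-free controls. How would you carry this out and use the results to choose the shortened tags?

A toeprint records a ribosome still bound to its message when reverse transcriptase arrives. Acidic residues early in a nascent chain can pause translation, but they can also destabilise the ribosome, causing it to abandon the message and release peptidyl-tRNA. EttA may counter either outcome, yet only the pause reliably leaves a band. An important stretch could therefore be invisible, and a band that fades with EttA does not by itself show that more ribosomes finished the protein.

Other ambiguities are well covered. Ribosome-free lanes identify stops from RNA structure or breakage, and retapamulin marks initiation sites. The Asn/Gln variants test whether acidity matters, helping to separate specific rescue from general effects of 5 µM EttA. PURExpress regenerates ATP, so inhibition by ADP-bound EttA is unlikely within fifteen minutes. Phenol extraction removes the ribosomes only after their positions have been recorded in cDNA.

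For mapping, the first base of the P-site codon lies roughly 15–17 nucleotides upstream of the toeprint. That tells you where the ribosome stopped, but the responsible residues may already be in the exit tunnel, and the A-site codon may contribute too. Keeping only the codons around the band could discard part of the cause. Removing earlier residues also changes initiation and the length of the chain when the acidic pairs arrive, either of which could alter EttA dependence.

I would run the toeprints as planned, with two precautions. First, shorten from the C-terminal end, keeping the native start through a few codons beyond the last EttA-sensitive site, or using nested truncations if none appears. Second, choose the final tags by luciferase output with and without EttA, compared with full-length and Asn/Gln versions. I am fairly confident the gels will locate stable pauses, but choosing from bands alone risks producing tags that no longer switch.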